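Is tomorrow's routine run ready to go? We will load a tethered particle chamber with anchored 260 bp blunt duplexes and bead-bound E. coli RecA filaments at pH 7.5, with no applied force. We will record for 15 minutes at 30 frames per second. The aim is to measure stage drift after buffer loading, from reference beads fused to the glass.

Your chamber contains a short, fixed target with no unpaired ends. Incoming strands rarely establish themselves on those, probably because entry is difficult. With RecA at this pH you will see almost no exchange, and anyone counting products would need 35–40 complementary single-stranded nucleotides at both ends of the anchored strand.

For that to spoil a measurement, however, the answer must depend on new tethers forming. Yours comes from beads fused to the glass, which follow the stage whether or not any DNA reacts. Keep the blunt duplexes, track the reference beads for the full 15 minutes, and run it as written.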